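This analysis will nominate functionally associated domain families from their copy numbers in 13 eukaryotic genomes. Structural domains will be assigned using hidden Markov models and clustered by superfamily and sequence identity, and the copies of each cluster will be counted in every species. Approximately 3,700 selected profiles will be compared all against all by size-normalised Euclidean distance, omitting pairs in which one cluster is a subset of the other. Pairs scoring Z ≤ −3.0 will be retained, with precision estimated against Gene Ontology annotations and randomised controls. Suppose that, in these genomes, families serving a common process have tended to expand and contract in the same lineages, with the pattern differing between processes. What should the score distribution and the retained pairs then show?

Let's begin with what profiling needs. The classic method used presence and absence across prokaryotes, where whole pathways come and go. Eukaryotes share many of their domain families, so binary profiles would often be uninformative. Here we count copies and split superfamilies into finer clusters, and our supposition supplies the necessary property: variation that is shared within a process and differs between processes.

We do have only 13 genomes, and they are related. Could a general expansion, say in vertebrates, make everything look alike? Size normalisation removes overall family abundance but leaves such lineage trends, so some unrelated pairs will match. To erase the signal, however, the common trend would have to overwhelm the process-specific patterns we have assumed. We should expect it to cost precision and resolution.

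Next, two domains in one protein are duplicated together, and omitting nested clusters does not remove such pairs. For their profiles to match through linkage alone, most copies of both must sit in the same proteins. Those obligate partners could be overrepresented among the very best scores, but each cluster has few of them, whereas a process with 50 clusters offers 1,225 pairs. They are unlikely to account for the whole signal, and they are usually functionally associated anyway. We can flag them and recalculate precision without them, since shared proteins automatically share annotations.

We should therefore see a broad bulk of mostly unrelated pairs, with an excess of small distances relative to randomised profiles, giving a heavier negative tail. Pairs at Z ≤ −3.0 should be enriched for shared Gene Ontology processes and tend to form process-related groups, with precision generally improving as Z falls. Among roughly 6.8 million comparisons, some will still match by chance, so the false discovery estimate should come from the controls, without assuming a normal distribution.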